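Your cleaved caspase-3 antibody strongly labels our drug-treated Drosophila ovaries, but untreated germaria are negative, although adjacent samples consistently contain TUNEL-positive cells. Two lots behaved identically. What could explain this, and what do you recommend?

The likeliest explanation is that the antibody is working but misses the weaker, briefer caspase activity of normal germarial death. It was raised against mammalian caspase-3 and in flies largely reports Dronc-dependent activity, whereas TUNEL can also label late corpses that have lost the epitope. With two lots agreeing, a third is unlikely to help.

I recommend trying a cleaved Dcp-1 antibody, starting at 1:100 overnight at 4 °C, followed by TUNEL on the same ovaries. Tease the ovarioles apart, fix for 20 minutes in 4% formaldehyde and permeabilize with 0.3% Triton X-100. Skip proteinase K, which can destroy epitopes. Include females deprived of protein for two days, since this increases germarial death, and set the imaging on these, because settings chosen for drug-treated tissue may hide faint signal.

Check also that the germaria themselves label in your treated samples. If only egg chambers do, suspect poor access and remove the muscle sheath.

If Dcp-1 is also negative, examine the TUNEL-positive nuclei with DAPI. Condensed or fragmented nuclei suggest late corpses or caspase-independent death, and LysoTracker on unfixed ovaries helps here because germarial death also involves autophagy. Normal-looking nuclei suggest DNA breaks in living cells or background, so include a control without TdT and shorten the labeling.

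Should the results still disagree, quantify death by TUNEL plus nuclear morphology.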